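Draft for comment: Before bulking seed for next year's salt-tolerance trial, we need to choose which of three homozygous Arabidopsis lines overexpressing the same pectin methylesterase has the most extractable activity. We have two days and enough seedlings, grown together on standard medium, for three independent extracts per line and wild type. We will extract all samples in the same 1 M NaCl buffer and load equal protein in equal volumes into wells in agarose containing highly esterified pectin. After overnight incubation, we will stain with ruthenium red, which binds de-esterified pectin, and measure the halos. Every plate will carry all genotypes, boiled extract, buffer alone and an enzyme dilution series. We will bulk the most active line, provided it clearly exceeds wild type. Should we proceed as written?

I need a ranking of three lines by extractable activity, so what could put the wrong one on top? The salt catches my attention first. I know that pectin methylesterases bind to cell walls and that their activity responds to cations. But 1 M NaCl is what releases them, and every sample goes in with the same buffer and volume. Salt may alter absolute halo size, but I see little reason for it to reorder lines expressing the same enzyme.

Could a halo appear without catalysis? Extracts might carry stainable pectin, or the substrate might lose esters chemically overnight. Boiled extract and buffer alone should expose those effects. Native methylesterases will contribute real activity, but wild type shows that background, and the plan requires the winner to exceed it clearly.

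I also know that Arabidopsis makes methylesterase inhibitor proteins, which could come through extraction and mask some enzyme. That would trouble me if I wanted to measure transgene expression. Here the criterion is the activity recovered in an extract, so any inhibition that persists in the gel is part of the answer.

Halo diameter grows roughly with the logarithm of activity, so overnight incubation might leave strong lines looking similar. The dilution series on each plate will show whether the response is still rising and how much activity a difference represents. Having every genotype on every plate deals with gel and staining variation, and three independent extracts show the scatter. If two lines cannot be separated, either is a reasonable choice.

Finally, I wonder whether seedlings on standard medium will predict behaviour under salt. They may not, but that is a question for next year's trial, and this selection makes no claim about tolerance. The lines are homozygous and were grown together, which makes the present comparison fair, and the work fits into two days.

None of my doubts calls for a change, and I am fairly confident the assay will reveal any large difference. I would proceed as written and bulk the most active line that clearly exceeds wild type.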